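When can two groups finish alike after behaving differently? T cell receptors are often ranked by an activation marker that accumulates on stimulated cells. At four hours, a sensitive receptor is well ahead. By morning, the marker has approached its ceiling and a weaker receptor can have drawn level.

Natural killer cells offer another case. In mixed blood cultures, three days of low oxygen reduce their release of killing granules. After a week, release matches that of controls, although killing itself remains poor. The mechanisms differ, but in both cases the contrast expires before the customary reading.

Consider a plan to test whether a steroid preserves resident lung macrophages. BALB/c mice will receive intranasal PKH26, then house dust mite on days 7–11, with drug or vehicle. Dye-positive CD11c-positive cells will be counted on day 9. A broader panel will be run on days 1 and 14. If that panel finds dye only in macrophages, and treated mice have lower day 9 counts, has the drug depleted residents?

Agreement between the first and last panels leaves the intervening response unexamined. Day 14 corresponds to the overnight assay or the week-old culture, and the difference that fades is off-target labeling. During mite challenges, dendritic cells temporarily acquire PKH26, possibly through engulfment. Being CD11c-positive, they can swell the count, so a drug that merely reduced their numbers or uptake would seem to destroy residents.

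Here the remedy is to move the validation into the challenge week. Examine three or four labeled, allergen-exposed mice per treatment on day 9, and ideally on days 8 and 11, alongside saline and exposed dye-free controls. Gate dendritic cells explicitly, because monocytes and granulocytes stay negative even when label has spread. Establish early baselines for alveolar and interstitial macrophages, both of which can legitimately be labeled. Infer a loss of labeled residents only if the difference survives restriction to CD64-positive, MerTK-positive cells.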